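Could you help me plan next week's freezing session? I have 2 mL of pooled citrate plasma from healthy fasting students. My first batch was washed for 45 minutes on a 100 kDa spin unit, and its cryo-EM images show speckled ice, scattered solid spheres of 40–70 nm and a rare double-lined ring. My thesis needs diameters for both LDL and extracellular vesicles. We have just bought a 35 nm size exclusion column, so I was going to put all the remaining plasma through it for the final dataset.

Set aside plasma for a separate LDL measurement before loading that column. It will remove the speckle, but it also depletes LDL and HDL, so those cleaner images cannot represent your LDL population.

Your first batch cannot supply that measurement either. The spin unit retains fibrinogen, immunoglobulins and residual albumin through prolonged washing, and their superimposed images hide LDL. What you describe is a good grid of this material, with visible VLDL and the odd vesicle. Any 18–25 nm spots remain putative.

1. Send the reserved portion for NMR, or pilot density ultracentrifugation and image the isolated LDL.
2. Run the rest through the column for vesicles.
3. Collect aligned movies near 0.55 nm per pixel, −5 µm defocus and 32 electrons/Å², using pilot counts to choose image numbers.
4. Segment bilayers with a model trained on liposomes, size them by Hough circle transform, and verify against hand annotations.

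How much LDL the speckle hides is unknown. You can confirm the effect by imaging matched amounts of purified LDL in buffer and in your first preparation.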